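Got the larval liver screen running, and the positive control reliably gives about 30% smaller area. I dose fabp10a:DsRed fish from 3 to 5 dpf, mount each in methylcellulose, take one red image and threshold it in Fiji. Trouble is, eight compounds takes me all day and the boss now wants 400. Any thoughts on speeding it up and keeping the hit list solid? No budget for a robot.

I'd drop the methylcellulose and image anesthetized larvae in 96-well plates, since mounting is probably eating your day. Save your current method for confirming hits.

- Screen at one concentration, typically 10 µM, with six to eight larvae per compound dosed together in a 24-well plate. Include matched DMSO and positive controls on every plate.
- At 5 dpf, add tricaine (about 160 mg/L) and transfer to imaging wells. Agarose slots cast from a cheap printed mold help hold larvae on their sides. With a manual stage, lining up each group in an agarose groove for one photograph may be faster.
- Fix the exposure, avoid saturation, and batch the thresholding and Analyze Particles in a Fiji macro that saves outlines for review.
- Add a brightfield frame to flag tilt, edema and short bodies, because delayed or sick larvae also have small livers.

First, run a plate of just vehicle and positive control on two separate days. If group averages separate cleanly, go ahead; otherwise, improve orientation or add larvae. At 40 compounds per run, you need ten runs.

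Normalize to each plate's vehicle median and retest anything about 15 to 20% smaller, blinded, using a fresh clutch, three or four doses and 15 to 20 larvae each. Check finalists by a reporter-independent method such as histology, since dimmer DsRed can masquerade as a smaller liver.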